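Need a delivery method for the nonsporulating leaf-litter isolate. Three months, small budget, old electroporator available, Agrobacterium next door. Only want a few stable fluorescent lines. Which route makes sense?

I'd use Agrobacterium on fragmented mycelium. It needs neither spores nor wall-digesting enzymes, usually gives stable integrations, and you have help next door.

1. Spend two weeks testing hygromycin at 25 to 200 µg/ml and sequencing ITS. Borrow AGL1 or EHA105 and a binary vector with fungal promoters driving resistance and GFP. Aspergillus gpdA and trpC promoters suit many ascomycetes, but basidiomycetes usually need a basidiomycete promoter and often an intron.
2. Briefly blend young mycelium and let it recover overnight.
3. Induce the bacteria for about six hours in induction medium at pH 5.3 with 200 µM acetosyringone, reaching an OD600 near 0.5.
4. Mix with the fragments and co-cultivate on cellophane over induction agar, also with acetosyringone, at 22 °C for two to four days.
5. Transfer to hygromycin plus 300 µg/ml cefotaxime for one to three weeks, including a fungus-only control.
6. Take about ten colonies through three rounds of hyphal tipping, since fragments give mixed colonies. Passage without drug, then confirm fluorescence and check by PCR.

Check wild-type autofluorescence before choosing the vector, as mCherry may be clearer. If two attempts give nothing by week six, switch to PEG transformation of protoplasts from young mycelium. I'd leave the electroporator until last, because without spores you would probably need protoplasts for that too.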